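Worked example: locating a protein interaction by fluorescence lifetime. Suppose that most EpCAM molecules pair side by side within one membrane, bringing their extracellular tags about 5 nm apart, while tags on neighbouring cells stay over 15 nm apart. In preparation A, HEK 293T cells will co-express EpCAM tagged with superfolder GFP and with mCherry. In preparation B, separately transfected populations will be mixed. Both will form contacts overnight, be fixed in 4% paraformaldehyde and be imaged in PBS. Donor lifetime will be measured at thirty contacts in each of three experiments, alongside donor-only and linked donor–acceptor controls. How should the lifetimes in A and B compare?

Energy transfer shortens donor lifetime, so A should have the shorter one. This pair transfers with 50% efficiency at roughly 5 nm, but the sixth-power distance dependence cuts that to roughly 0.1% at 15 nm. Only A puts both tags in the same membrane.

Could fixation be hiding transfer in B? That would require tags on neighbouring living cells to lie within about 10 nm, and here they stay over 15 nm apart, so there is nothing to lose. Paraformaldehyde can shift lifetimes somewhat, but both proteins remain fluorescent in PBS. Identically fixed donor-only cells share that shift, and the linked control confirms that transfer remains detectable.

The expectation therefore holds. B should match the donor-only lifetime, roughly 2.4 ns, while A should be shorter by roughly a few tenths of a nanosecond. The drop falls short of half because many donors pair with another donor or with immature mCherry. This pattern places the interaction within one membrane.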